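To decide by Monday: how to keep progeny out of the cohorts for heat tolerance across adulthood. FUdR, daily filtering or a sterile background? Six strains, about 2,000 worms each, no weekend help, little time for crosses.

Use FUdR, and confirm the main result in a small drug-free cohort. Filtering needs doing daily through the reproductive period, and a missed weekend can leave you with starved plates and progeny too big to separate. A sterile background means six crosses, and some, especially glp-1, alter heat tolerance themselves.

Synchronize by bleaching, grow at 20°C, and move the worms at late L4 onto 50 µM FUdR. Time this by each strain's stage, since dosing too early causes vulval defects and rupture, while dosing late lets progeny through. Allow about 250 worms per 10 cm plate, or 48 plates per change. Seed with tenfold concentrated OP50, because FUdR limits lawn growth, and move them to fresh plates on Mondays and Fridays, topping up food midweek. Pour spares and test one plate at that density for three days first, as weekend starvation would change heat tolerance.

Plate L1s so that they reach L4 on a Monday, which takes roughly three days at 15 to 16°C from Friday if you use that temperature for all larval growth instead. Adult days 1, 4, 8 and 11 then fall on Tuesdays and Fridays. Pilot 35°C for two to eight hours to find a useful exposure, keep the plates in a single layer, and allow for a weekday if you score after overnight recovery. Heat tolerance can rise or fall after day 1, depending on the lab and assay, so check all four ages and measure decline from the peak you see.

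The catch is that FUdR can increase heat tolerance, and not equally in every genotype. It can also mask a decline as early as day 2. Keep about 200 worms each of the control and your key strain without it, picking them to fresh plates daily from Tuesday to Friday and again on Monday, and compare with treated worms at days 1, 2, 4 and 8. If the strain difference and age pattern hold, you can be much more comfortable with the rest.

If they don't, switch to filtering in smaller batches on the same schedule, picking the adults out by hand after the first weekend. For a long-running project, auxin-inducible spe-44 sterility would be worth the crosses, since it works at 20°C and preserves the germline.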